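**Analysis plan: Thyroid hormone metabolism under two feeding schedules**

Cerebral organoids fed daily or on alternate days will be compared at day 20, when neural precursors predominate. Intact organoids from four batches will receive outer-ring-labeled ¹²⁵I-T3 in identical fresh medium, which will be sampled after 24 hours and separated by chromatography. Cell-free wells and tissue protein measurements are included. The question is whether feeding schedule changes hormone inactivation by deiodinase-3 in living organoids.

A medium assay is valid when the product survives and leaves the tissue. That can fail for T3 made from T4 in young organoids, which is why their deiodinase-2 is measured in sonicates. Here the substrate is T3 and the product is T2, which these organoids release, so we will sample medium as planned.

We will multiply the blank-corrected fraction of counts in T2 by the pmol T3 supplied, divide by protein and hours, and compare schedules within batches. Differences will be interpreted as reflecting both T3 uptake and deiodinase-3 activity.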